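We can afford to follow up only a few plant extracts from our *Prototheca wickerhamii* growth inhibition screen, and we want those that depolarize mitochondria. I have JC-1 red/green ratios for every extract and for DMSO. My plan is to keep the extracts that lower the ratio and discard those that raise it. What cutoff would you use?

Hold off on any cutoff, because you could discard the very extracts you want. On limited evidence, the depolarizer CCCP can raise this ratio in your species. Restain extracts, DMSO and a CCCP dilution series together, then divide each background-corrected ratio by the DMSO value. Rank provisionally by decreases only if CCCP falls clearly below 1. Otherwise, treat shifts either way as possible mitochondrial perturbations of unknown direction, and do not reverse the ranking. Confirm your choices with a different potential probe that passes its own uncoupler control.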